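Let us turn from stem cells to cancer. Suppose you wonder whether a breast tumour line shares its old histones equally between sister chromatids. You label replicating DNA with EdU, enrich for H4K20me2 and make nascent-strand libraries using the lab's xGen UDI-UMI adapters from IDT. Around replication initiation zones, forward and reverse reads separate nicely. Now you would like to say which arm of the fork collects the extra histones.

You will be tempted to sketch a Y-adapter and conclude that read 1 matches the new strand. With this kit, though, it reportedly matches the complement, and your sketch would silently trade leading for lagging. So multiply the usual score by minus one, exactly once. Take reverse minus forward over their sum, **(R − F)/(R + F)**.

We have little beyond the manufacturer's word for this, so include a sample whose answer you know. Prepared and analysed alongside yours, POLE4-deficient mouse stem cells should show H4K20me2 moderately favouring the lagging strand. If they show leading, your sign is wrong.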